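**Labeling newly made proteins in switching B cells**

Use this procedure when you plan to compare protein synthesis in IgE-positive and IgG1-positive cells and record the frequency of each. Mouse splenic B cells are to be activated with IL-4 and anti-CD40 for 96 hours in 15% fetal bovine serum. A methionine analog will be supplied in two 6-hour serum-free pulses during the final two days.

Standard labeling medium omits serum without replacing its glucocorticoid activity. Two such pulses shrink the IgE-positive fraction, and nearly normal IgG1 hides the problem.

1. Start with 10 ng/mL IL-4 and 1 µg/mL anti-CD40, halving both after 48 hours. Include them during pulses so stimulation continues.
2. **Add 2% B-27 to each pulse** to supply corticosterone. If added protein would interfere with your analysis, substitute 100 ng/mL corticosterone or dexamethasone.
3. Wash and return cells to serum medium to end each pulse.
4. Give unlabeled controls identical pulses and supplement, because steroid itself influences IgE.

Is the rescue guaranteed? In these cultures, you can count on B-27 to make up the withdrawal loss completely. Both steroids also work, although the resulting IgE level may not match serum's. Dexamethasone additionally shifts gene expression in IgE-positive cells toward that of antibody-secreting cells, which matters when studying protein synthesis. Make B-27 the standard for this procedure, and keep corticosterone for protein-free runs.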